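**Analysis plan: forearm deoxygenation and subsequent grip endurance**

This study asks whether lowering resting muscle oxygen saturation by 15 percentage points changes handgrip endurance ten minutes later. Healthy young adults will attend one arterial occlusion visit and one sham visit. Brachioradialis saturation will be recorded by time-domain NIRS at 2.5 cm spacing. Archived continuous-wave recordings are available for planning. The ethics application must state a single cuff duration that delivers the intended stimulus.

Cuff duration will equal the intended drop divided by a rate appropriate to our instrument. We will provisionally assume 4 points per minute, so three minutes takes 70% to about 58%, and a 15-point drop requires 3.75 minutes if the decline stays linear.

We will not use the archive, oxygen-consumption calculations or sensing depth to set this rate. Clinical continuous-wave readings can fall around 11 points per minute, and timing based on that would deliver under half our intended drop. Because supporting evidence is limited, pilot first-minute slopes on our system will determine the final duration.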